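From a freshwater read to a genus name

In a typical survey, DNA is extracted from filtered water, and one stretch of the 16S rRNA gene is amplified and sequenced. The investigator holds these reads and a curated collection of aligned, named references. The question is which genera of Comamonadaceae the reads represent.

Recently diverged genera have accumulated few 16S differences, and a partial read captures only some of them. Trees are calculated from alignment columns, so a few misplaced bases can rival the true signal. Bootstrapping resamples those same columns, and adding reads to a fixed alignment preserves them. It follows that you should remove the gaps and realign references and reads together, for instance with MAFFT.

Reference labels derive from earlier trees and can inherit their faults. Thus Lhab-A2 appears to hold both *Limnohabitans* and *Polaromonas* relatives. A misfiled reference can join its real kin only if they are present, so include references spanning each tribe and nearly complete sequences from cultures of every neighbouring genus.

Finally, ancestry does not depend on how much of a gene was read. Therefore, build trees at full length and again with everything cut to your region. Accept a genus when support persists and any covered probe sites agree. Otherwise, retain the family and database label.

How often labels mislead is unmeasured, so compare against trees from the original alignment to check your own case.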